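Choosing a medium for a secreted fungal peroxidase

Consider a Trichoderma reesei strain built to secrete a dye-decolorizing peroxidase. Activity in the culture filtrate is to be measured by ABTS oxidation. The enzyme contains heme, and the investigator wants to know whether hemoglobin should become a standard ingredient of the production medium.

Test 5 g/L soy protein alongside 2.5 g/L filtered hemoglobin before crediting any gain to heme. For manganese peroxidase in flask-grown ΔprtT Aspergillus niger, heme-free soy or skim milk performs at least as well as hemoglobin, whereas albumin's partial effect misleadingly suggests heme limitation. Findings vary among laboratories, and Trichoderma needs its own comparison. Include unsupplemented medium and 500 mg/L fresh hemin with and without soy, subtracting untransformed-host readings for each. Select soy if it matches hemoglobin or better, retaining hemin only for an additional gain. Failing that, select the most productive supplement.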